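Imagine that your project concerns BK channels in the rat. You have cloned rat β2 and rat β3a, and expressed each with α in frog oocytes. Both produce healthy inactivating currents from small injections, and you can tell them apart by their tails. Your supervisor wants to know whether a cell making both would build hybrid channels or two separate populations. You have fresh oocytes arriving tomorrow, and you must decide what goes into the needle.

Most of you would mix equal amounts, since both clones work. But a subunit tested alone has had nothing to compete with. Mouse β3a also works at low doses, and it inactivates two to three times faster than human β2. Yet put those two into oocytes at equal molarity, and you see essentially β2. It takes about a fourfold β3a excess to bring back half of the slow tail.

Nobody knows why, so you must measure the bias for your rat clones. First, transcribe the cRNAs side by side, and commit to those stocks and one batch of oocytes. Set β2:α near 1:1, and start with β3a at 4, 8, 12 and 24 times β2. Include an equal mix, and shift the range if the tails call for it.

Second, translate what you injected into what the channels received. Write p = sQ2/(sQ2 + Q3), where the Qs are the β2 and β3a doses, p is the effective β2 share, and s is its advantage. Skip this, and even the correct assembly model can fail to fit.

Third, digest, because hybrids and separate populations can both produce a middling tail. Pulse inside-out patches with 0.05 mg/ml trypsin in zero calcium, tracking total exposure t. After each pulse, record at +160 and then −160 mV in 10 µM calcium. When digestion is complete, express each steady current as a fraction f of the last.

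Fourth, fit each subunit's own control to f = [1 − exp(−t/τ)]^n. You want n near four, indicating full occupancy, and clearly different time constants. If the rat subunits digest alike, this test cannot answer your question.

Finally, set a = exp(−t/τ2) and b = exp(−t/τ3). Random hybrids follow f = [1 − pa − (1 − p)b]^4, while separate populations follow f = p(1 − a)^4 + (1 − p)(1 − b)^4. Give each model just one adjustable s for the entire series, and inspect the residuals ratio by ratio. Even if hybrids win, you have not proved that the sites fill independently.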